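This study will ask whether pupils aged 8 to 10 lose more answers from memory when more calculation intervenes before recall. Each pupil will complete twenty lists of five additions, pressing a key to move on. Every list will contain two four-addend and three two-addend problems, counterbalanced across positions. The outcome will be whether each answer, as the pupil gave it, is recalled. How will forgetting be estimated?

We will fit a mixed logistic model predicting recall from serial position, the answer's own problem length and the number of later long problems, with a random intercept for each pupil.

Own length is included because children this age recall long-sum answers worse, even after counterbalancing. In these lists, longer delays fall disproportionately on the easier, short-sum answers, so comparing delays alone could understate forgetting, even within one position.

We will report the own-length cost separately and use the adjusted coefficient for later long problems as our estimate of forgetting.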